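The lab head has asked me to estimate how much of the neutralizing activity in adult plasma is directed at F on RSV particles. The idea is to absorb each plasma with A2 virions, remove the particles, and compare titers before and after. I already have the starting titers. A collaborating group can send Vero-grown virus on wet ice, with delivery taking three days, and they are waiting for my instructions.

Ordinarily I would ask for untreated virus to keep it native, but three days near 4 °C can leave almost no prefusion F. Prefusion-specific antibodies would stay in the plasma, and I would underestimate the share of neutralization aimed at F.

The protection therefore has to happen before shipping. I will ask our collaborators to harvest cold without sonicating, trying about 60 hours after infection first. They should immediately measure F against a stabilized prefusion standard, once with AM22 and once with motavizumab, using capture that obstructs neither. AM22-derived concentration divided by motavizumab-derived concentration will guide the timing.

Fresh material should then go into a formaldehyde series, with an untreated control, for 12–24 hours at room temperature. I expect about 0.016–0.18% to work, but that estimate has little replication behind it. We will take the midpoint of the range retaining a high ratio and total F. They should dialyze into 550 mM sodium chloride, confirm inactivation independently, store at −80 °C and ship frozen. I will repeat both measurements on arrival before absorbing any plasma.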